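Stool gene surveys aim to detect bacteria that convert bile acids. In people with a shortened bowel, however, many of the pathway's genes register with hardly any product present, probably because bacteria without the pathway have similar genes.

Likewise, a genetic tag for mouse vessel lining also marks trophoblast, a placental tissue, probably because it uses the same gene. Maternal blood spaces can then pass for fetal vessels. Each marker acquires extra owners in a new setting.

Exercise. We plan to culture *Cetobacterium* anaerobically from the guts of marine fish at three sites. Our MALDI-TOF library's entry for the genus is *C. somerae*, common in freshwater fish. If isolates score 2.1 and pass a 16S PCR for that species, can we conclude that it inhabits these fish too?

Solution. The marine gut is the new setting, and peaks and primer sites are the markers. Unlisted relatives could carry both, so we might extend a familiar species' range while overlooking a new one.

For *Cetobacterium* this is a suspicion. In *Streptobacillus*, a sister species at about 89% genome identity can pass a sparse library's threshold and both diagnostic PCRs while distant relatives fail, although results vary by laboratory. Claim only the genus until you have checked. Place the isolates alongside type strains in a *groEL*, *recA* and *gyrB* tree, and for unclear cases require average nucleotide identity of at least 95–96% to the type strain.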